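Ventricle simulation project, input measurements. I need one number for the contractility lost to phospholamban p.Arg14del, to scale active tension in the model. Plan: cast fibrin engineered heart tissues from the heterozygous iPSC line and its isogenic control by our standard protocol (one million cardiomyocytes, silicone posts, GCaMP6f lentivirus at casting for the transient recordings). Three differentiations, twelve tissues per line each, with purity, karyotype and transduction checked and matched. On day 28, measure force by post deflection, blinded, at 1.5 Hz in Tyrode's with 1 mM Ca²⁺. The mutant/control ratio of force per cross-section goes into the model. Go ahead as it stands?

Since I am taking a ratio, anything that scales both lines equally drops out, so I need to look for things that act differently on the mutant. Sampling seems adequate. My real replication is three differentiations, and if their ratios scatter by fifteen percent, the standard error is about nine, enough to size a loss of a third or a half. The 1 mM calcium is submaximal and close to ionised plasma levels, while 1.5 Hz is ninety beats a minute. Both suit the ventricle I am simulating.

The GCaMP6f is harder to wave through. I have been treating it as an observer, but each molecule binds four calcium ions through its calmodulin. I don't know my expression level, although 5 to 10 µM would add 20 to 40 µM of sites. Adult muscle has around 70 µM of regulatory troponin sites and moves some tens of micromolar calcium per beat, and my immature cells probably have less of both. Even partly occupied, the sensor could be an appreciable buffer, and it will be there for four weeks.

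Would matched transduction cancel that? It would only if both genotypes responded alike, and this mutation sits in the regulator of SERCA. If poorly controlled cytosolic calcium contributes to irregular beating or cumulative organelle stress, an extra buffer could protect the mutant while leaving the control unchanged or slightly weaker. A true ratio of 0.5 drifting to 0.75 would halve the deficit in my model, with every quality check still passing. I can't be sure of the size or even the direction, though partial rescue seems the likelier risk.

Post deflection needs no fluorescence, so I am confident this is worth changing. I will cast the twelve force tissues per line and differentiation without the virus and take the model's ratio from those alone. The transients can come from a few separate, transduced sister tissues.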